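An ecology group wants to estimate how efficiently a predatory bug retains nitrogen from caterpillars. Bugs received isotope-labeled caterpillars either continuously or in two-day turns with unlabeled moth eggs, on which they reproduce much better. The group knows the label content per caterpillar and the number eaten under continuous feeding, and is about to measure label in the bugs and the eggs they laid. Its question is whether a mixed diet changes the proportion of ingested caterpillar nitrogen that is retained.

Recovered label is the product of prey eaten, label ingested per prey, and retention efficiency. Efficiency can therefore be found only after intake is known.

Let B be prey eaten per period under continuous feeding, q the label ingested per prey, and e the efficiency. Over n periods, recovered label is L = n × B × q × e.

Alternation changes two terms in the intake. Caterpillars are present for only a fraction f of the periods, and within those periods they are eaten at a rate r × B. With efficiency e′, recovered label becomes L′ = n × f × r × B × q × e′. Provided prey are eaten equally completely, q cancels, leaving

e′/e = (L′/L) / (r × f).

It is tempting to set r near one because the bugs have no other food on caterpillar days. Yet B describes chronically undernourished animals. Egg-fed bugs apparently carry enough reserves to pass two days with little feeding, making r nearer 0.3. Thus r × f is about 0.15. Dividing by 0.5 would make an unchanged efficiency seem to have fallen by about 70%.

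To apply this, first confirm the large fecundity gap between the foods, which signals strong suppression. Take r = 0.3 for planning, or 0.1 with f = 1 if the foods are served together. These values come from just one system, and longer gaps, more attractive prey or smaller reserves should raise them.

Next, measure r over several cycles. Rear enough caterpillars to offer equal surpluses, start half the alternating bugs on each food, count survivors at every change, and record predator deaths. Subtract losses in predator-free dishes, then divide consumption per living bug per caterpillar period by the continuous value.

Include each food alone, no prey, and eggs alternating with no prey, to see whether caterpillars add to reproduction at all. Finally, insert the measured r into the equation. Only a difference remaining after that correction suggests altered retention.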